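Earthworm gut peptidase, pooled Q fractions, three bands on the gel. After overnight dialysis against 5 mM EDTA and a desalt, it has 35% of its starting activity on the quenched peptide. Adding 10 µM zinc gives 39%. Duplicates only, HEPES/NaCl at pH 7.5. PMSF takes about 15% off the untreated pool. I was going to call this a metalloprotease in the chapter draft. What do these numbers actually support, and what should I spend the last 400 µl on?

Your numbers support "partly EDTA-sensitive peptidase activity", but not yet a metalloprotease. With duplicates, 35% versus 39% is no evidence of rescue, and the PMSF effect is marginal. You could have a metalloenzyme that reloaded poorly, a calcium-stabilised serine protease, or a mixture. Earthworm gut is rich in serine proteases, and some respond weakly to PMSF. Without an EDTA-free dialysis control, handling loss could also explain the drop.

I'd spend about 200 µl on direct inhibitor tests, in triplicate if volume allows. Preincubate for 30 minutes with 1 mM 1,10-phenanthroline, 1 mM non-chelating 1,7-phenanthroline, 5 mM EDTA, 1 mM AEBSF, or EDTA plus AEBSF, alongside solvent controls. Check for quenching using already cleaved peptide. Inhibition by only the chelating isomer supports a metallopeptidase, while sensitivity to EDTA and AEBSF but not phenanthroline suggests a calcium-dependent serine enzyme. Partial effects that add up suggest a mixture.

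Use 100 µl for a mock dialysis and desalt, normalised to protein, and keep 100 µl for mass spectrometry of the three bands. If any EDTA-treated material remains, try 2 mM calcium with and without 1, 10 and 50 µM zinc, since EDTA carryover could have swallowed your addition.

For now, write: "Activity fell to 35% after EDTA dialysis and desalting and was not appreciably restored by 10 µM zinc; the catalytic class remains unresolved."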